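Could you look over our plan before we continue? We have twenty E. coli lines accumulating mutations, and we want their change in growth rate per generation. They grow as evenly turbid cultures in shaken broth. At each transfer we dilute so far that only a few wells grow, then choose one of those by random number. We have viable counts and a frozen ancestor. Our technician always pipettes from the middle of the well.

Carry on with your current transfers. Always sampling the middle would matter in colonies on agar, where cells stay in place and the center favors slower, stress-tolerant types. There you would disperse the whole colony first. Your shaken cultures are already mixed, so the middle represents the entire well.

Estimate generations per transfer as log₂N, where N is the final number of viable cells in a well founded by one cell. Assay the lines alongside the revived ancestor, divide each relative change in growth rate by that line's total generations, and report the mean with its uncertainty.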